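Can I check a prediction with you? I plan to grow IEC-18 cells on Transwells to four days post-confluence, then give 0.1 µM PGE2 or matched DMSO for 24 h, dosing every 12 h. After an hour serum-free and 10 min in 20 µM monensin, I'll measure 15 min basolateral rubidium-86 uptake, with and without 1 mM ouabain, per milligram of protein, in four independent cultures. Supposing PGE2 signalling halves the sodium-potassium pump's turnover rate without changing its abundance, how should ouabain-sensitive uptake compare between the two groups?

I start with what the assay measures. Rubidium substitutes for potassium, so ouabain-sensitive uptake reflects the number of pumps multiplied by their turnover rate. With abundance fixed, uptake should follow turnover, provided the cells are healthy and the pump is what limits the flux.

Could a day of PGE2 damage the cells enough to lower uptake by itself? To rival a twofold effect, it would have to leave a large fraction of the monolayer nonfunctional but still attached, because detached cells also drop out of the protein denominator. At 0.1 µM, PGE2 is at an ordinary receptor-signalling concentration and is generally protective towards intestinal epithelium. With the solvent matched, I see no reason to expect appreciable toxicity.

I also wonder whether sodium could hide the difference. In an untreated steady state, a slower pump lets intracellular sodium rise until pumping again matches entry, so flux can change less than capacity does. The monensin step addresses this by loading both groups with sodium and driving the pumps towards their maximal rate. Any remaining difference in sodium should matter only modestly.

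Finally, IEC-18 cells come from rat, whose α1 pump is relatively resistant to ouabain. However, half-maximal inhibition occurs at roughly tens to a hundred micromolar, so 1 mM blocks most of the activity. Missing a similar small fraction in both groups would leave their ratio essentially unchanged.

I would therefore expect ouabain-sensitive rubidium uptake per milligram of protein in the PGE2 group to be about half that of the DMSO group. Total uptake will fall by proportionally less, because it includes ouabain-insensitive entry, so the comparison to make is between the subtracted values, as you plan.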